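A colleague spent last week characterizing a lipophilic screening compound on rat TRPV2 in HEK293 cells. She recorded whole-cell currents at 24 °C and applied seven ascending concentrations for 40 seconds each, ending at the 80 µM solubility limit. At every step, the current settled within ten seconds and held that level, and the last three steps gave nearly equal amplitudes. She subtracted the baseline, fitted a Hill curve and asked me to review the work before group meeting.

Data like these arise as channels adjust to each new concentration, and the amplitude at the end of a step is taken as the steady-state response. That assumption can fail for weak, poorly soluble agonists of rat TRPV2, whose room-temperature currents may keep growing for minutes even after sensitization. Such compounds call for one agonist-free heat ramp to about 60 °C, followed by a concentration series at a constant 42 °C.

Her currents settled in the first quarter of each application, so the amplitudes already represent steady state. Heating would stress the seals and change the conditions without correcting anything.

Her analysis should go ahead as it is. She should average the flat end of each step, subtract the baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient, keeping each voltage separate. The matching responses at the top constrain Imax. With the usual vehicle and untransfected controls, she can present the EC50 as measured at 24 °C.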